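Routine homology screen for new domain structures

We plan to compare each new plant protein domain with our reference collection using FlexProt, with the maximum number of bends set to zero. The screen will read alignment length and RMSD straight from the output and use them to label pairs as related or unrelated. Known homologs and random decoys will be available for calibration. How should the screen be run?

1. Use the reported length and RMSD directly. FlexProt's RMSD becomes a weaker test of distant homology when fragments move independently, because decoys then fit much more tightly too. With zero bends, the value already comes from one rigid superposition, so refitting would add nothing.

2. Run the calibration pairs with the same settings as the plant domains. A threshold is meaningful only for numbers produced in the same way.

3. Calculate RMSD − mN, where N is the number of matched residue pairs. The length term matters because a short match can fit closely without indicating a relationship.

4. Select m and the threshold to exclude the most random decoys while recovering at least 90% of known homologs. This limits false assignments without sacrificing many relatives.

5. Try the rule on superfamilies omitted from calibration, together with realistic decoys, because performance on training pairs tends to be optimistic.

6. Run the screen on the output as it stands, and label pairs below the threshold as related, since lower scores favor homology.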